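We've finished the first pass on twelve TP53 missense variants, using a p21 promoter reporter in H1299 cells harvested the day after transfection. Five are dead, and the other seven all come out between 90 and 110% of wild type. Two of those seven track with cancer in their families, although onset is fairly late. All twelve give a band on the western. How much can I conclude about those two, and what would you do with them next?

You can conclude only that both activate this promoter when overexpressed. They could still be hypomorphs, which would fit late onset, because excess p53 saturates the high-affinity p21 site and hides partial defects.

1. Titrate plasmid from about 0.5 to 50 ng per 24-well, keeping total DNA constant. Compare below saturation in three independent experiments, with quantitative westerns and known benign and hypomorphic controls.
2. Add more demanding promoters, such as BAX and PIG3.
3. If they still look normal, test endogenous targets and growth suppression at near-native expression.
4. Check splicing in carrier RNA, since cDNA constructs miss those defects.

Meanwhile, consult ClinVar, gnomAD and the TP53 Database's functional data. If everything is normal, revisit the segregation evidence, as late-onset cancers can cluster for other reasons.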